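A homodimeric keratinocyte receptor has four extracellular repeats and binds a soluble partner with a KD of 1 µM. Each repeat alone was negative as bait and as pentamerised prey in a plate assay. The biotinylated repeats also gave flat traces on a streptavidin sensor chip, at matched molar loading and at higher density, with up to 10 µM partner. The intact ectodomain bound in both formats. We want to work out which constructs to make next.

The telling detail is that the single repeats have already been on the chip. What follows depends on how each signal arises.

A plate signal requires complexes to form and then survive washing. A fragment of a dimeric receptor can fail there yet bind by surface plasmon resonance (SPR), possibly because SPR needs no washes or lets fragments pair again. Plate negatives alone would therefore call for SPR on every repeat.

On the chip, the equilibrium response is R = Rmax × C / (KD + C), where C is partner concentration. A repeat with intact affinity would give R/Rmax = 10/11 at 10 µM, or about 90% of saturation. Flat traces therefore imply much weaker affinity or very few active molecules. The intact control shows that the partner works, and higher density has been tried. A failure peculiar to the plate cannot explain these data.

Go ahead as usual. Check folding and oligomeric state, then make repeats 1–2, 2–3 and 3–4, along with forced dimers. Some tandem repeats bind only as a pair.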